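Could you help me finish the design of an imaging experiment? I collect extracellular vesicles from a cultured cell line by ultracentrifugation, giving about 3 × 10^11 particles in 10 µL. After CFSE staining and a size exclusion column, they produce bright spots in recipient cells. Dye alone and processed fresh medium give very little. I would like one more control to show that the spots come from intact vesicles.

Most people would add 1% Triton X-100 for five minutes before staining and expect dark cells. Be ready for nearly unchanged fluorescence instead. Vesicles may survive, and protein aggregates can bind CFSE and elute alongside them, which your present controls cannot rule out.

Use detergent, but test whether it worked. At 1%, detergent molecules per lipid are roughly 10^11 × microliters / particle count, assuming 100 nm vesicles. Your sample gives about three, which may be marginal, so pilot larger volumes and longer incubations.

Most importantly, examine both eluates with particle counts, fluorescence readings and electron microscopy. Bilayers after treatment mean incomplete lysis. Fluorescent particles with no bilayer point toward aggregates and further purification.

Give cells matched volumes from matched input, and include dilutions to check sensitivity. Subtract dye-only signal from both arms, then express treated as a percentage of untreated across independent preparations. Unless that falls substantially, claim only cell-associated labeled material, although vesicles may still be entering. These precautions are reasoned from thin evidence, so the pilot is essential.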